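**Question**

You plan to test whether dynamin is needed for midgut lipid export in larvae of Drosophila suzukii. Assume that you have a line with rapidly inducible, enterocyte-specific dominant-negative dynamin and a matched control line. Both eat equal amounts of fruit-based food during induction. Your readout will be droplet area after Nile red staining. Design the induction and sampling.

**Model answer**

Differences in appetite are the usual worry, but intake is equal here. The open issue is how long to leave an induced response before reading it, since ongoing turnover can remove an early excess. Monkey blood cells illustrate this: a brief interferon response looks absent if secretion is stopped only after the cytokine has escaped. Retained lipid could be similarly fleeting, so late staining might falsely suggest that export is independent of dynamin.

In D. melanogaster larvae, this block raises droplets within three to six hours, but they are strongly reduced by 24, possibly because uptake also fails. Suspect the same in its relative, and check by staining both lines at 0, 3, 6, 9, 12 and 24 hours. Use the earliest strong loading for the main experiment, planning provisionally for six hours.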